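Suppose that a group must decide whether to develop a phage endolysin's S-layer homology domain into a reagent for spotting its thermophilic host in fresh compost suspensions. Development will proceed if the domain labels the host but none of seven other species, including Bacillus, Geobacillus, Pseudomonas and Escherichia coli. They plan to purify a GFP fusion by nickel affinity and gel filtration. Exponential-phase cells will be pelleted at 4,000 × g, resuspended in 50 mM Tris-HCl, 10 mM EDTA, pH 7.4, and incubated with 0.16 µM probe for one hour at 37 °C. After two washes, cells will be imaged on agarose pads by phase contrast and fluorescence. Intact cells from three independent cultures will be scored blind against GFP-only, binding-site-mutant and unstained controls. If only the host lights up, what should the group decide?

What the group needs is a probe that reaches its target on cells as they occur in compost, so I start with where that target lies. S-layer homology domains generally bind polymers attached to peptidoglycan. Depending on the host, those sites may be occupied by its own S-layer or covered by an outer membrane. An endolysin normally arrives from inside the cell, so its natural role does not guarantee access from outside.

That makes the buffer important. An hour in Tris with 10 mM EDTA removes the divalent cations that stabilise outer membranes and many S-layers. That might improve access on the host, but could it also remove something the probe would bind on the other seven species? Their darkness is the whole case for specificity, and cells in fresh compost will still have their outer layers. Reasoning makes this only a possibility, especially as the usual ligands lie deeper. What has been found experimentally is that an S-layer homology domain can label untreated E. coli and Geobacillus yet leave both dark in 10 mM EDTA. The ligands are unidentified, and how often this happens is unclear.

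None of the planned controls would reveal it. GFP alone, the binding-site mutant and unstained cells all test whether a bright signal is spurious, and they stay dark whether or not a real signal has been lost. The bright host shows only that its own ligand survives. Phase contrast can pass a cell that has shed lipopolysaccharide as intact, and three blindly scored cultures simply repeat the same treatment.

The group should treat all seven dark species as unresolved. They should split cultures of all eight species and stain them in 50 mM Tris-HCl with and without 10 mM EDTA, keeping 0.16 µM probe for one hour at 37 °C. Development should proceed only if the untreated host labels, which settles access, and the other seven stay dark when untreated.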